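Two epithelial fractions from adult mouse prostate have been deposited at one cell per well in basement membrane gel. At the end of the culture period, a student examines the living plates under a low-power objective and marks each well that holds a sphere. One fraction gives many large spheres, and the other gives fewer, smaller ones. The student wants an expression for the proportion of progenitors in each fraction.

Most people would first divide sphere-bearing wells by seeded wells. To see what that measures, follow one cell. It founds a productive clone with probability f, and that clone becomes visible with probability s. Ignoring unproductive spheres for now, the visible fraction is v = f × s. Comparing populations gives

v₁/v₂ = (f₁/f₂) × (s₁/s₂).

Because s depends on clone size, it need not cancel. Equal frequencies appear twofold apart if one population's clones are seen half as often. Adding plates only makes that wrong ratio more precise.

We therefore need to test the wells where nothing shows. Let a and b be the proportions of visible and empty-looking wells that contain colony-forming cells. Adding both contributions gives

f = v × a + (1 − v) × b.

Sphere counting assumes a = 1 and b = 0. Measure them instead.

1. Record visibility without fixing the cultures.
2. Release and dissociate each well's contents separately, including every apparently empty well. If that is too many, sample both classes at random.
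3. Replate into a colony assay that supports both prostate fractions. Use all of each small or invisible clone and a known portion of each large one.
4. Call a well positive if epithelial colonies grow, and calculate a, b and f for each population.
5. Divide colonies by the portion plated to obtain each positive clone's output. Present its median and distribution separately from f.
6. Recalculate with several colonies required, since an undivided founder could supply one.

The undercount is roughly twofold for mammary luminal progenitors, but that factor cannot be assumed for prostate. Your own b reveals what inspection missed. Finally, f describes activity after culture, which may awaken latent potential. Pre-existing activity needs an assay of freshly sorted cells, and stem cell identity needs transplantation.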